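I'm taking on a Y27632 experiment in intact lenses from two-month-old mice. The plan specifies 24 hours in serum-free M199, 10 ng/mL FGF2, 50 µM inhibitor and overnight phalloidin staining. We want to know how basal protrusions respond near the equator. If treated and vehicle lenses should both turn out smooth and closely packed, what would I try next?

Before blaming the drug, I should ask whether the medium is already controlling my readout. A support factor supplied in excess can hold every sample in the same state, leaving a real effect invisible.

FGF2 restrains these protrusions, and 10 ng/mL is within the range that oversuppresses them and squeezes tips together. I might call Y27632 inactive for the wrong reason. Raising it to 100 µM would just make the fibers look abnormal.

So the next step is less FGF2. About 1 ng/mL keeps these lenses near normal for a day, however tiny that seems beside explant differentiation doses. I'll use it in both groups and leave Y27632 at 50 µM. Freshly fixed lenses will show me how many posterior lamellipodia the controls ought to have. If they don't match, I'll choose among 0, 0.5, 1 and 5 ng/mL.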